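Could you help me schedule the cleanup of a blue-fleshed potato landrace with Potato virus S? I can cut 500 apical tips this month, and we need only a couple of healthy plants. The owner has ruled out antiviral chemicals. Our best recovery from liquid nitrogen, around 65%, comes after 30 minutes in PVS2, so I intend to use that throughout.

Thirty minutes will probably give you plenty of infected plants. Aim instead for an exposure so long that just 3–5% of frozen tips regrow. Shorter soaks, moderate extensions and unfrozen treatments are all unlikely to remove this virus.

1. Preculture 1 mm tips in 0.3 M sucrose for 24 hours and 0.7 M for 16 hours.
2. Pilot 120, 135 and 150 minutes in PVS2 at 22°C, then freeze on foil for an hour.
3. Thaw in 1.2 M sucrose prewarmed to 40°C, and leave for 20 minutes at room temperature. Hold overnight on 0.6 M sucrose, then move to recovery medium, with a week of darkness.
4. Pick the time giving a few percent organized shoots, ignoring mere survival, and commit your remaining tips to it. Allow well over 180, roughly the number giving a 95% chance of one clean plant if one tip in 60 succeeds.
5. Run RT-qPCR on everything after three months, and recheck negatives after three months under glass.

These settings have little evidence behind them, so let your pilot and assays decide.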